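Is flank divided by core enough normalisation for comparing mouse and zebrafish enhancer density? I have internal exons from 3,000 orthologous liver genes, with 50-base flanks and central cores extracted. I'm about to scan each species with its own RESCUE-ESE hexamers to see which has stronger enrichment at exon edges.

No, because that ratio cannot repair a misleading list. Zebrafish hexamers are mostly C-rich and A-poor, and favour amino acids depleted at fish exon edges, so enrichment will probably shrink or reverse. Compare each list's composition with verified enhancers. Then rank-correlate its amino acid representation with the slopes of amino acid frequency against distance from the edge, expecting a negative value. If only the fish list fails and the species' slopes agree, scan both with shared motifs and again with human motifs, checking these likewise. Neither substitute is proven in fish, so distrust list-dependent differences.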